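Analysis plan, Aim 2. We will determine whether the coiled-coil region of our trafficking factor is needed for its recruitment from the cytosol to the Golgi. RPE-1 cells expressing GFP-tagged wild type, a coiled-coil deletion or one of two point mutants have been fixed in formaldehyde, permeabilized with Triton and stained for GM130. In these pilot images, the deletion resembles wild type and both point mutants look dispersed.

The primary outcome will be the Golgi's share of total GFP fluorescence in living cells. Permeabilization can wash away soluble protein, so a deletion that has lost most of its targeting may still show a crisp Golgi. The dispersed point mutants do not exclude this, since processing can also erase real targeting.

Cells with comparable, near-endogenous expression will receive 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, followed by a wash and a 30-minute chase. Confocal images at 37°C will capture faint cytosol without saturating the Golgi.

Golgi masks will come from the ceramide channel alone, starting at the image mean plus five standard deviations. After inspection, one rule will apply throughout. Using background-subtracted values, we will calculate 100 × summed GFP in the mask / summed whole-cell GFP for 20–30 cells per construct across independent transfections. Wild type and free GFP will serve as references.

Because reports of these artifacts are mixed, we will also compare every construct live and processed. Our conclusion about the coiled coil will rest on the live values.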